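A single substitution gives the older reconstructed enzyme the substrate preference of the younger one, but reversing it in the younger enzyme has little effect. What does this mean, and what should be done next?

This most likely reflects epistasis. The substitution is sufficient to switch the older enzyme, but other changes on the branch maintain the new preference without it, so it is no longer necessary.

First compare kcat/Km for both substrates in all four proteins, since a single saturating concentration can hide a shift. Then, in the younger enzyme carrying the reversion, revert the other branch substitutions in groups, starting near the active site, and subdivide any group that restores the old preference. Use chimeras if there are many differences.

Put the candidates into the older enzyme with and without the original substitution. Those that switch it alone are redundant routes, while those that do not probably act in combination. Repeat the key swaps in plausible alternative reconstructions before making a historical claim. If sampling is sparse, also add homologs, especially early-branching descendants, and check that the substitution stays on this branch, since later independent gains can be reconstructed as one early change.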